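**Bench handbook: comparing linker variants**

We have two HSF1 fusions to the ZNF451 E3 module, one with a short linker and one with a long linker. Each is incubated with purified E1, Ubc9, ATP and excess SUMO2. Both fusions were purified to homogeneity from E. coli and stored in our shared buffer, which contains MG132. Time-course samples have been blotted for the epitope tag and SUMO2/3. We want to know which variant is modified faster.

Rejecting these blots because of the MG132 would waste a valid comparison. The drug can lower module-driven modification in living cells, probably because conjugates accumulate and drain free SUMO2/3. These reactions contain purified proteins and excess SUMO2, with no proteasomal turnover to block, so analyze them normally.

1. Confirm that fusion inputs and buffer volumes match, so that the linker is the only variable.
2. Choose unsaturated exposures, because saturation hides differences.
3. In each epitope lane, divide the shifted signal by the total signal. This gives the modified fraction regardless of loading.
4. Compare the early slopes, since fast and slow reactions can reach the same plateau.
5. Run a reaction without ATP to confirm that the shifts require conjugation, and one with both SUMO-interacting motifs mutated to measure modification independent of the module.
6. Repeat with independent preparations, because batch activity varies.

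Should the chosen fusion later go into cells, compare wells with and without MG132 then, since laboratories report mixed effects.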